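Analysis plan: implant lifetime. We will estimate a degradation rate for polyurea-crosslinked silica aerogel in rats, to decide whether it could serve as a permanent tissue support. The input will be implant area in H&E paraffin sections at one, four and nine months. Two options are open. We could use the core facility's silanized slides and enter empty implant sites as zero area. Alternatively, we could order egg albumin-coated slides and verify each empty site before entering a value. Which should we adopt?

We will adopt the second option. In 5 µm sections, this aerogel adheres poorly to silane, poly-L-lysine and Superfrost slides and readily comes off early in staining. Entering those losses as zeros would build a preparation artifact into the rate and could make a durable material look short-lived. Egg albumin-coated glass retains it through coverslipping, so the facility request will specify that coating.

Before the main batch, we will take alternating sections from a block with visible implant, mount them on silane and albumin slides, and dry and stain them together. We will record whether aerogel is present before dewaxing and after coverslipping. Absence at the first inspection will prompt a review of cutting and transfer. Loss from both surfaces during staining will mean that albumin alone is insufficient here, and the batch will wait.

Any study section with an unexplained gap will be recut onto albumin. If recutting is impossible, its implant area and any disrupted boundary will be coded as not assessable. Only sections with preparation loss ruled out will enter the rate calculation.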